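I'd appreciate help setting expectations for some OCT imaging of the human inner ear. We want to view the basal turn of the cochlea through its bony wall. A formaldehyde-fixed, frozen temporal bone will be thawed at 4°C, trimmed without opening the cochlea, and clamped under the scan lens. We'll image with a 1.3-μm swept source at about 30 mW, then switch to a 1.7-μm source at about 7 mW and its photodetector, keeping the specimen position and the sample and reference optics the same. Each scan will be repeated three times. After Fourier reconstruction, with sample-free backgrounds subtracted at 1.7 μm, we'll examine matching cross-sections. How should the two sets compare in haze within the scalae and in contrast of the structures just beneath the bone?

Let's follow the light. OCT maps backscatter by optical path length, so clear fluid in the scalae should look dark. Photons scattered repeatedly in the overlying bone travel farther and get assigned to those spaces as haze. Bone scatters less at 1.7 μm, so we expect fewer misplaced photons and more directly returning ones.

Could we lose that benefit through weak signal? The power drop costs about 6 dB, extra water absorption costs roughly 4 dB per millimetre of fluid on the round trip, and the shared optics may add losses. That matters across a whole scala, but structures just beneath the bone lie behind little water, and reduced scattering repays some of the loss. Absorption also preferentially removes long, wandering paths.

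Now suppose wavelength gave no advantage. Lower power, a different detector and background subtraction could still make the scalae look darker. However, lower power dims tissue and haze together, and a sample-free background removes instrument artefacts without touching scatter generated in bone. We would see the same haze tail relative to the tissue, until both met the noise floor. We can therefore distinguish the explanations by comparing tissue-to-lumen ratios above each system's noise floor.

We should expect less haze in the scalae and better contrast just beneath the bone at 1.7 μm, with a clearer bone-to-lumen boundary and spiral ligament. The 1.3 μm images will probably be brighter but foggier, and the 1.7 μm advantage may fade for structures behind long fluid paths.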